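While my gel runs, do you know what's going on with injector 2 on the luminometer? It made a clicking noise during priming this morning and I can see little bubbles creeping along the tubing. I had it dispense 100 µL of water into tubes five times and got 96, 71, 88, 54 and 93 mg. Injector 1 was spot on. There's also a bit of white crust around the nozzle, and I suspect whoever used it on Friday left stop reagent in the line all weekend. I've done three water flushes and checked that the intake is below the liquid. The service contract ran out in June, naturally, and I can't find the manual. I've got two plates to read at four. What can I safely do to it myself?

It sounds like injector 2 is drawing air, probably through a loose fitting or a valve fouled by dried stop reagent, and the nozzle may be partly blocked too. Your shots should all weigh about 100 mg, so don't use it for samples yet. You can safely clean the tip, check accessible fittings and flush the line.

With the power off, soak the nozzle in warm distilled water for 10 to 15 minutes and wipe off the crust, keeping liquid away from the optics. Don't poke anything into it. Check for kinks or splits, and reseat the fittings finger-tight, especially on the intake side. Then power up and prime with warm water, watching where the bubbles first appear, since that locates the leak. Follow with 70% ethanol, the usual cleaner for these lines, leave it for 30 minutes and rinse thoroughly with water. Search the model number online for the manual first to confirm solvent compatibility.

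Now weigh ten shots. I'd use it if they all fall within about 97 to 103 mg with no bubbles. If it still clicks, stalls or leaks around the syringe, stop, because it may need a valve or seal. Leave the housing closed and ask the manufacturer about parts or a one-off repair.

If it hasn't passed by three, plan on using injector 1 for firefly and adding stop reagent by hand. Assuming a flash dual assay, work a column at a time, adding your usual volume with a multichannel, mixing and reading Renilla after the same delay each time. Try spare control wells first, and treat both plates alike. Keep stop reagent out of injector 1, because traces quench firefly. If you'd rather wait, plates lysed in passive lysis buffer can be sealed and frozen at −20 °C for a few days, or at −80 °C for longer.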